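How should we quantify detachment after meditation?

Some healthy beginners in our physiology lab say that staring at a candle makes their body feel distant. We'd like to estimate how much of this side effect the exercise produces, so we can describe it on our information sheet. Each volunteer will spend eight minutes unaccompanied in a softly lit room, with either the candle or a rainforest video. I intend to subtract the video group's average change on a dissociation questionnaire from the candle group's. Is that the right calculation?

The subtraction is fine, but that comparison could make your information sheet understate the side effect. A calm video, watched passively and alone in dim light, produces some detachment of its own in people whose tendency to dissociate is average or above. You would subtract away part of the experience you want to describe.

Assign your controls eight minutes of neutral factual reading, such as a piece on cathedral architecture, in the same seat and light. Then calculate:

Effect = (candle after − candle before) − (reading after − reading before).

Do this for depersonalization/derealization and absorption separately. An article can be engrossing without making anyone feel unreal, so a total score would blur the answer. If the rainforest interests you, make it a third group.

Also give a trait dissociation questionnaire on a different day, and fit group × time × trait with repeated measures, since low scorers may report no detachment at all. Reading is a promising control with little testing behind it. Before quoting an estimate, check that your readers show little change in detachment at low, middle, and high trait scores.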